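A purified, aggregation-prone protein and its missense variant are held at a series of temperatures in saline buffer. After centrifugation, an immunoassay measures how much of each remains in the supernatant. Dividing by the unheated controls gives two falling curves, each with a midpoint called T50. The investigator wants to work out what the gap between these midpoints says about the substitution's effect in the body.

Signal disappears when molecules unfold and associate. Both processes depend on their surroundings, and the body's concentrated macromolecules favour association. Therefore, write the gap as:

ΔT50(crowded) = ΔT50(buffer) + C.

Here ΔT50 is variant minus wild type, and C is crowding's extra effect on the variant. Buffer data contain no information about C, so a zero gap can conceal a defect.

To estimate C, heat both proteins with and without 30% Ficoll and calculate ΔT50(Ficoll) − ΔT50(buffer). A confidence interval wholly below zero indicates selective destabilisation in Ficoll. No typical value is established, so measure it.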